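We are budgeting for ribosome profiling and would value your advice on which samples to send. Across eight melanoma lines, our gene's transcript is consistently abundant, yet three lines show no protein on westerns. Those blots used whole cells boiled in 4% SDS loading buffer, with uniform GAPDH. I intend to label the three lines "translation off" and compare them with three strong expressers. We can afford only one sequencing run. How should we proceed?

Reblot all eight lines with and without 300 mM NaCl in the lysis buffer before you assign any groups. Your labels assume that boiling in SDS recovers all of the target, which is not guaranteed. GAPDH shows only that loading was comparable. Salt can bring up a band in a supposedly negative line while also strengthening the positives, so you could spend your only run looking for an off switch in cells that make the protein.

1. Mix two batches of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, substitute 0.6 mL of 5 M NaCl for water per 10 mL. Do not use KCl, as it precipitates the detergent.
2. Harvest during exponential growth, wash twice with cold PBS, and make two matching pellets per line.
3. Give each pellet one of the buffers, at roughly 50 µL per million cells. Keep sonication and heating the same.
4. Load equal cell equivalents, with each pair on the same blot. Salt may distort lanes, so integrate entire bands below saturation and normalize to GAPDH.
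5. If the improvement repeats, move all samples to the salted buffer and validate the band by knockdown. Look for further losses by varying the salt and re-extracting insoluble material. If there is no improvement, keep your buffer and label those lines "undetectable under the conditions tested."

I cannot predict your gain, because the support is qualitative and comes from one protein, RGC-32.

Next, regroup the lines by protein relative to mRNA. For those that are detectable but low, perform proteasome inhibition and a cycloheximide chase with the better buffer, using MYC as a control and stopping before cell death. Prioritize lines whose protein is scarce, stable and does not build up on inhibition. That pattern suggests reduced translation without measuring it, which gives profiling a sound question to answer.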